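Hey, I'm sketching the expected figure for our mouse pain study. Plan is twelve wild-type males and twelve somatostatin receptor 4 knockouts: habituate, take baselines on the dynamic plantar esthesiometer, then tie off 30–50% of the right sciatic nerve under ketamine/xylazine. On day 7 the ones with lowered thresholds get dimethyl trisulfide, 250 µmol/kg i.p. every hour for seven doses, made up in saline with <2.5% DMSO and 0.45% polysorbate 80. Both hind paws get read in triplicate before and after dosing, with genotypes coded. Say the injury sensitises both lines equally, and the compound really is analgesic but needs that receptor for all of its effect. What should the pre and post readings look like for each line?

Before dosing, both lines should show a similar drop in right-paw withdrawal threshold, perhaps roughly 30–40% below baseline. After dosing, the wild-type right paw should recover partly or fully, while the knockout right paw stays at its lowered value. Left paws should sit near baseline throughout in both lines.

The pre-dose bars match because the injury sensitises both lines equally, and the post-dose bars separate because only wild-types have the receptor the compound needs. Your key comparison is therefore the genotype-by-treatment interaction in the injured paw, with each mouse's triplicates averaged to one value.

Could seven injections of DMSO and polysorbate shift thresholds on their own? At those dilutions I'd expect very little next to the injury effect. Both lines also get the same vehicle and handling, so any small shift should appear in both, leaving the gap between them intact.

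I'd draw baseline, day 7 pre-dose and post-dose for each line: high, low and back up for wild-types, and high, low and still low for knockouts.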